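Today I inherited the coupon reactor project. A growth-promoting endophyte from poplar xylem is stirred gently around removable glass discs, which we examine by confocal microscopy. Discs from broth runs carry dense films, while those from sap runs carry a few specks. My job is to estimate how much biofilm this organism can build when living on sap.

Biofilm coverage depends on the surface as well as the liquid. In a tree these cells meet cellulose-rich walls, so plain discs could understate their capacity severalfold.

I'll make a 20 mg/mL solution of dopamine-coupled carboxymethyl cellulose, add 20 µL of 1 M NaOH per mL, and soak half the discs overnight at 37°C. After three rinses, they will share a sap run with untreated discs, keeping nutrition equal. I'll compare the fraction covered, using uninoculated discs for background. The treatment has little validation, and this pairing will show whether it helps here.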